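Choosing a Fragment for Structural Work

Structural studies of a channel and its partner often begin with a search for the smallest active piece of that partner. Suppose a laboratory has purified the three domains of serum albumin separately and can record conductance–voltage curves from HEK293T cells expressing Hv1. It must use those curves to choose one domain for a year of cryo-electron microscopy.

The choice depends first on the bath. Adding EGTA or EDTA to suppress trace zinc seems prudent, but either displaces the curve by some −40 mV and masks the action of intact albumin. Every domain could then appear inactive. Compare the domains at equal molarity and pH in chelator-free solution, with intact albumin as the positive control. The largest shift may still belong to the best metal scavenger. Before committing to a domain, require that it activate the H140A channel, whose zinc affinity is low, and associate with Hv1 in a single-molecule colocalization assay.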